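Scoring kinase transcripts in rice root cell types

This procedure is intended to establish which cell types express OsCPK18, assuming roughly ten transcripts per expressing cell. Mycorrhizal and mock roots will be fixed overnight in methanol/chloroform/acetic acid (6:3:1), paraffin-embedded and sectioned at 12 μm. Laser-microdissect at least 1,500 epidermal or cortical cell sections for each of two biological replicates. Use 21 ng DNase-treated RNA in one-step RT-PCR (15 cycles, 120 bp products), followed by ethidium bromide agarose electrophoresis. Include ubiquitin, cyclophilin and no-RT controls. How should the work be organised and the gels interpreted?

Let's start with what RT-PCR on an ethidium gel relies on. It grew up around bulk RNA, often a microgram of it, and a short programme works only when the target is plentiful. We have a rare transcript in a tiny, fixed sample, so we need to count molecules.

At roughly 10 to 20 pg per cell, 21 ng represents 1,000 to 2,000 cells, giving us about 15,000 OsCPK18 transcripts if every cell expresses it. Fifteen perfect doublings multiply that by about 33,000, making 500 million products. At 120 bp, those weigh roughly 0.06 ng, whereas a visible band needs around 1 to 5 ng. We are at least fifteenfold short before allowing for RNA damage or incomplete reverse transcription.

Would our controls warn us? Ubiquitin and cyclophilin may be abundant enough to give faint bands, which would make a blank OsCPK18 lane look falsely convincing. The no-RT control tells us nothing about sensitivity.

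As written, we should expect no OsCPK18 band in either cell type under either treatment, and we cannot score those blanks as absent expression. Before spending dissected material, we should establish detection with a dilution series of target RNA, using about 35 to 40 cycles, a nested second round or RT-qPCR. We then run both replicates with a low-copy positive control, carrying no-RT and no-template controls through the same amplification. We score reproducible, sequence-confirmed, RT-dependent bands as expression, and blanks with working controls as below the measured detection limit.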